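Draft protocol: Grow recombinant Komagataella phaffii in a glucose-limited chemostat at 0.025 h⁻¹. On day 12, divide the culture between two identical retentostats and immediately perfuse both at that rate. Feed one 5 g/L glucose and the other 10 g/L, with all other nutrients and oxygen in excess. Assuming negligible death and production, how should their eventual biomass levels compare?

Comments: One might fear that the denser culture will run short of nitrogen, but everything except glucose is in excess.

The test also follows a long holding stage, which cells can remember, much as rat insulin-producing cells lose a growth response after a week without serum. In this yeast, a longer chemostat can nearly double later maintenance. To bias a comparison, however, the histories must differ. These vessels share one culture and one switching moment, so expect about twice the biomass with the richer feed.

1. Divide the culture and start perfusion as drafted.
2. Follow dry weight and viability.
3. Compare each curve with its predicted plateau, which is perfusion rate times feed glucose divided by maintenance.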